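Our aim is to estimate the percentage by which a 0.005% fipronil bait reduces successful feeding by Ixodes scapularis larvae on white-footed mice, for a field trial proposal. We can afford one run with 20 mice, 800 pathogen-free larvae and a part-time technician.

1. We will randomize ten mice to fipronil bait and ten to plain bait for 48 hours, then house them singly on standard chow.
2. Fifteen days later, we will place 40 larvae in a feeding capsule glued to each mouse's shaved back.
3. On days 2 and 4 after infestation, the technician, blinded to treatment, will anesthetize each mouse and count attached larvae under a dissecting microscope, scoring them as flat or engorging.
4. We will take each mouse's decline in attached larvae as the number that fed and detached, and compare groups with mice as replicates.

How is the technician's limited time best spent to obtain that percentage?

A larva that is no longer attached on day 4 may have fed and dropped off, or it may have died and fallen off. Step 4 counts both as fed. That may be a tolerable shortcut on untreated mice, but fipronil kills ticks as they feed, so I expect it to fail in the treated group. Which way would the error run? A dead larva need not fall off, because its mouthparts anchor it in the skin, so counts on treated mice could stay high. Against that background, a few tiny larvae overlooked on day 2 and noticed on day 4 would cancel out a few that fed and left. We could then report complete control from a bait that lets some ticks through. Counting only engorging larvae would still mislead if some die and shrivel where they are.

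The technician's time is best spent recovering the larvae that actually finish feeding. I would replace the microscope sessions with blinded collections from each capsule and from a water tray beneath each cage, twice daily until no live larvae remain attached. With C and T as the mean numbers of replete larvae per control and treated mouse, the figure for the proposal is C minus T, divided by C and multiplied by 100, with mice as replicates. I would also keep the recovered larvae through molting to catch delayed deaths.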